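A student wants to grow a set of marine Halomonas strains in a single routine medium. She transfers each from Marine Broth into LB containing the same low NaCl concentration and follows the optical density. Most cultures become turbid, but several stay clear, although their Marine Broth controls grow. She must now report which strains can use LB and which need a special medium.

**1. Do the clear cultures show that LB lacks a nutrient?**
No. Salt requirements depend on the base medium and are often higher in LB, so matching NaCl does not rule out too little salt.

**2. What should she change first?**
She should raise total NaCl to 80 g per litre without supplements, which recovers most low-salt failures. This becomes her default, with 20 g per litre as the fallback.

**3. When can she claim a nutrient requirement?**
She can do so only when, after she has varied NaCl without success, adding that nutrient restores growth.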